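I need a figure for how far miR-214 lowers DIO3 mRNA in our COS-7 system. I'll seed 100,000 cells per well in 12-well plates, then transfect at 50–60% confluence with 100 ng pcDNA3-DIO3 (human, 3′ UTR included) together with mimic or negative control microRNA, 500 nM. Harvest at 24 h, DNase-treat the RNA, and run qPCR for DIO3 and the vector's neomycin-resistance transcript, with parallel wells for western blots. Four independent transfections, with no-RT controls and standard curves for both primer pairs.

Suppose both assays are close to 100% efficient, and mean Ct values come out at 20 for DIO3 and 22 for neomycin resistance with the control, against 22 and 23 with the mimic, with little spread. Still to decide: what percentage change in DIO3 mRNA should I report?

I see DIO3 rising by two cycles, which alone would mean a 75% fall. But the neomycin-resistance transcript also rises by one, so the mimic samples contain half as much of the reference. Because both transcripts come from one plasmid, that reference accounts for differences in delivery, plasmid replication in COS-7 cells and RNA input.

Could the mimic be lowering the reference itself? At 500 nM, off-target effects are conceivable, and specific repression of the neomycin transcript would make me underestimate the effect. To justify 75%, though, that would have to explain the whole twofold drop while sparing DIO3 any shared effect. The reference lacks the DIO3 3′ UTR and the control is dose-matched, so a shared difference in plasmid delivery or expression is the likelier reading. Residual plasmid DNA could also compress the difference, but after DNase treatment, no-RT signals five or more cycles later would mean only about 3% contamination or less.

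DIO3 minus reference is −2 cycles with control and −1 with mimic, giving a ΔΔCt of +1 and relative expression of 0.5. I would report about a 50% reduction in DIO3 mRNA, normalised to the neomycin-resistance transcript, with an interval calculated from the four ΔΔCt values.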